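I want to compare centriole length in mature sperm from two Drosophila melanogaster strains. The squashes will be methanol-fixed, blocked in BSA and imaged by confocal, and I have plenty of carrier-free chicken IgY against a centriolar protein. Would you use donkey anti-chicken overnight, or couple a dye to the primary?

Best answer: You are measuring the outline of a stain, so anything else that your reagents bind nearby becomes part of the object. Overlapping signals merge, and the sum can look perfectly plausible.

Donkey anti-chicken is still mammalian IgG, and most goat and donkey IgGs tested bind at or beside the centriole of these sperm without a primary. The reason is unknown. Your centrioles could measure too long, and a strain difference could be masked.

I would label the IgY. Expect a dimmer signal, and note that its cleanliness is inferred from very few IgY data. An anti-IgY VHH nanobody is another option. Start with 2 mg/mL antibody in 0.1 M bicarbonate, pH 8.3, add a tenfold molar excess of NHS-ester dye for one hour, and desalt. Before measuring, check that nonimmune IgY, matched for dye load and concentration, leaves the nuclear base blank. Do that on mature sperm, since younger stages can hide the problem.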